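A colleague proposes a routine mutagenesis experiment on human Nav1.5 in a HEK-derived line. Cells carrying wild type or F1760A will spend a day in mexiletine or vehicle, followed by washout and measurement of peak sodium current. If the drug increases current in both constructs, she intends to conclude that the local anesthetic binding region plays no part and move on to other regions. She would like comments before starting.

The plan needs Y1767A. F1760A does respond to this treatment, despite F1760's importance in acute block, so her rule would discard the region. Yet mutating nearby Y1767 to alanine removes the increase.

She should retain the vehicle controls, match them within transfections and verify the wild-type response. She should then test whether the drug effect is smaller in Y1767A, using the construct-by-treatment interaction. A smaller effect would establish that the residue matters, while leaving open whether mexiletine binds there. I recommend going ahead once Y1767A is added.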